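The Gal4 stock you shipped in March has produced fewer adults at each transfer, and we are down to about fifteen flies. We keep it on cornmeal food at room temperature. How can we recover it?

Fifteen flies is usually enough, provided you have a few fertile females and a male. Tip them today, without anesthesia, into one fresh vial with a few grains of live yeast, and keep it at 25°C and about 60% humidity. Save all the old vials, adding any new adults to the group. Transfer the parents every four or five days, and expect offspring in 10 to 14 days.

Meanwhile, examine the old vials under a microscope for these causes, likeliest first.

1. Sparse larvae with dry or slimy food suggest that the culture is too thin to keep the food worked and microbes down. Use fresh, moist food, scratch the surface, and stay with vials rather than bottles. If there is slime or mold, transfer every two days for three rounds.
2. Slow development or poor yields on good food suggest temperature trouble. Check the shelf with a minimum and maximum thermometer, since cold nights slow breeding and sustained heat around 30°C sterilizes males. If your other stocks are also struggling, suspect the room or the food batch.
3. Tiny pale crawlers or eggs around the pupal cases mean mites. Isolate the stock, transfer adults daily for several days, and freeze the infested vials once clean cultures are established.
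4. Unhatched eggs or dead pupae in clean vials suggest a weak genotype. If the stock is balanced, breed from the balancer-carrying flies, because homozygotes may be poorly fertile.

If there are no larvae after a week, cross the remaining males to five or so young virgins from a healthy balancer stock for the appropriate chromosome. Recover the insertion by its marker, usually eye color in a white background, and confirm expression with UAS-GFP. Request a replacement at that point too.

Once the stock recovers, keep two copies on staggered schedules, transferring 20 to 30 adults every two to three weeks.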